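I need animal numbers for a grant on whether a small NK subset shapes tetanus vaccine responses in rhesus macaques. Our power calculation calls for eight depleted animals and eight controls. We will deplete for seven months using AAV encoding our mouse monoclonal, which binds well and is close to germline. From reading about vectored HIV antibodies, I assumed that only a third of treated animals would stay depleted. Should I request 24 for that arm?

Dividing by a published success rate is the usual approach, but yours comes from the wrong kind of antibody. HIV broadly neutralizing antibodies are heavily mutated, which correlates with anti-drug antibodies (ADA). A simple mouse-rhesus chimera can deplete for most of a year without immunosuppression, so 24 may be far too many.

Write a pilot into the grant. Put your unchanged variable domains on rhesus constant regions, using tagged IgG1-LS, in a cassette with three miR-142 target sites. Give AAV9 at 3 × 10^12 genome copies/kg over six intramuscular sites to seronegative animals whose allotypes all bind. Omit immunosuppressants, which would distort vaccine responses, and grafting, which risks affinity.

Follow the animals for seven months, staining for the tag to exclude receptor masking. A brief ADA rise with continued depletion counts as success. Then enroll 8/p animals, rounded up, where p is a cautious estimate of the fraction staying depleted. Keep some reserve, because small pilots are imprecise and existing support comes from one antibody in SIV-infected animals.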